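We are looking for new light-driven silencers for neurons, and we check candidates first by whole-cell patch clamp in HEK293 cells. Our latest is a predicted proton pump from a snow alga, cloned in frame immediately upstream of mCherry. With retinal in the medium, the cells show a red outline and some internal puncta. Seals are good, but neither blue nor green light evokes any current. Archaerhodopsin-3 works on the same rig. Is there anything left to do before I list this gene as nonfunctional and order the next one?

Listing it as nonfunctional would blame the gene for what may be a fault of the fusion. A tag placed directly on a rhodopsin's C terminus can eliminate its photocurrent even when the cell outline glows. Your archaerhodopsin control validates the rig but cannot tell you whether this protein tolerates mCherry. Swapping in a short epitope is no safeguard, since those can interfere too.

1. Change the entry to "undetermined".
2. Restore the native stop codon, altering nothing else. Identify transfected cells with a fluorescent marker on a separate plasmid. Avoid a downstream 2A cassette, which leaves extra residues on the rhodopsin.
3. Also build a version for better surface delivery, because an untagged pump stuck inside the cell will look dead as well. Trim any predicted N-terminal targeting peptide. In front of the candidate, put residues 1–105 of the rat gastric H+/K+-ATPase β-subunit followed by the first ten residues of Coccomyxa rhodopsin. Behind it, put the Kir2.1 Golgi trafficking signal, then eYFP, then the Kir2.1 ER export signal. The trafficking signal must separate rhodopsin from fluorophore.
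4. Transfect these two, the original and archaerhodopsin in parallel, with equal retinal supplementation. Measure light responses from −120 to +30 mV and divide by cell capacitance.
5. Compare the constructs. Recovery with the stop codon alone points to the tag. If adding the leader raises both membrane fluorescence and current, delivery was probably limiting.
6. For any responder, check that current survives replacing sodium with N-methyl-D-glucamine and chloride with aspartate. Across external pH 5.6–8.8 it should remain outward, shrinking with acidity and hyperpolarization. Reversal suggests a channel, so verify the clone, especially the conserved helix III arginine.
7. If nothing responds, assay untagged protein by another technique before discarding it.

The layout comes from essentially one pump in oocytes, so let your parallel transfections decide whether it suits this one.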